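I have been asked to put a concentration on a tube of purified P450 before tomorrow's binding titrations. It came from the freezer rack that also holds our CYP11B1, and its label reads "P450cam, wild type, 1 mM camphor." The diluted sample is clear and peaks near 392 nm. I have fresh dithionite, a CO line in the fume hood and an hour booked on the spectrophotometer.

The usual CO difference assay counts only reduced enzyme, so it reads low if reduction stalls. That happens with CYP11B1 even in saturating substrate, where I would substitute 5 mM Cymal-5 or quantify the unreduced substrate complex at 393 nm. This tube, however, holds camphor-bound P450cam, which dithionite reduces fully, so the standard assay is right.

I will add dithionite, let reduction finish, record a baseline and bubble CO. Once the peak stops growing, (ΔA450 − ΔA490) × dilution / 0.091 gives my stock in µM for a 1 cm cell.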